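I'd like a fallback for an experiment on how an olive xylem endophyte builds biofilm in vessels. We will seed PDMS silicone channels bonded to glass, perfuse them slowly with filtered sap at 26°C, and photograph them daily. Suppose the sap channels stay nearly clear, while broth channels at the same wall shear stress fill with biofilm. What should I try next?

Most people would blame the pump, but equal shear in the broth channels means excessive force alone wouldn't explain the difference. I would look at how much of the habitat the device imitates. It supplies a natural liquid inside artificial walls, and cells that grip such walls in one liquid may fail to grip them in another. With silicone and glass standing in for plant tissue, clear channels could lead you to underrate colonisation of the olive.

In static sap, a xylem bacterium can leave bare glass mostly empty despite making ample biofilm in rich medium, probably because it lacks its cellulose-rich support. Whether your endophyte does likewise needs checking, so try a wall-like lining before seeding more heavily.

Dissolve carboxymethyl cellulose–dopamine in water at 20 mg/mL and add 20 µL of 1 M NaOH per mL. Fill the channels, leave overnight at 37°C, and rinse three times. Confirm the lining in a spare channel by Calcofluor White fluorescence. Then perfuse lined and unlined channels with sap at the same slow rate, and measure growth in that sap separately to distinguish hunger from poor attachment.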